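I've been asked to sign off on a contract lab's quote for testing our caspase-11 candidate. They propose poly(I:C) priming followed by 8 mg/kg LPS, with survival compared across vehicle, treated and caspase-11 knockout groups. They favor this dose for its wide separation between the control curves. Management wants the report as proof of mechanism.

That wide separation leaves open whether TLR4 is also needed for death, which poly(I:C) does not rule out. We could pay for proof of mechanism and be measuring TLR4 blockade. Before signing, I'll require a pilot that adds primed *Tlr4*−/− mice and runs longer than two days. The lab should explore around 25 mg/kg in PBS, since the threshold is uncertain across colonies, and use the minimum at which those mice consistently reach humane endpoints. Caspase-11 knockout survival may shrink to about a quarter. As long as an advantage remains, I'll take the narrower window.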